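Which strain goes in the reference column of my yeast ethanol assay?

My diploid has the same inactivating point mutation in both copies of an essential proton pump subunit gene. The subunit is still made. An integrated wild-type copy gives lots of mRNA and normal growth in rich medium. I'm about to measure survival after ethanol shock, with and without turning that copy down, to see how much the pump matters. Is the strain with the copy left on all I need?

Use a matched heterozygous strain as your reference, with one native wild-type allele and the same integrated copy left on. Your current strain could be partly deficient despite growing well. Lots of mRNA may mean little working subunit, inactive subunits can compete during assembly, and ethanol can raise demand beyond what the rescue supplies. You would then be comparing two impaired cultures and understating the pump's role.

Shock both strains, with the copy on and turned down, for the full assay duration. The rescued homozygote is an acceptable reference only if its stress response, damage, and survival match the heterozygote's.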